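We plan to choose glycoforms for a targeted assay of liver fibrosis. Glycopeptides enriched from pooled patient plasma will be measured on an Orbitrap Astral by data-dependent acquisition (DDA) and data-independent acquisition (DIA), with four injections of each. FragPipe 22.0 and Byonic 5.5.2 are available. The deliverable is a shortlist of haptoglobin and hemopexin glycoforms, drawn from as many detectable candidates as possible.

Candidates will come from a direct Byonic search of the DIA files. FragPipe's default glyco-N-DIA workflow loses almost half of the DDA glycopeptide identifications while building its library, so a library search would exclude those candidates before we could consider them.

DIA will cover m/z 955–1655 in 3 Th windows at 30% normalized collision energy. Byonic will use a plasma protein database, compute up to two precursors per scan from MS1, and allow 10 ppm precursor and 20 ppm fragment error. We will filter each run to a 1% peptide false discovery rate and retain glycopeptides seen in at least two of the four injections.

This route gives roughly double the library's unique matches per run, though database size and error control may contribute to that lead. Because Byonic misses about 40% of library hits, those will also be eligible.

Peptide filtering does not validate glycans. A candidate will therefore enter assay development only after we inspect its peptide-containing glycan fragments (Y ions) and monoisotopic peak assignment.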